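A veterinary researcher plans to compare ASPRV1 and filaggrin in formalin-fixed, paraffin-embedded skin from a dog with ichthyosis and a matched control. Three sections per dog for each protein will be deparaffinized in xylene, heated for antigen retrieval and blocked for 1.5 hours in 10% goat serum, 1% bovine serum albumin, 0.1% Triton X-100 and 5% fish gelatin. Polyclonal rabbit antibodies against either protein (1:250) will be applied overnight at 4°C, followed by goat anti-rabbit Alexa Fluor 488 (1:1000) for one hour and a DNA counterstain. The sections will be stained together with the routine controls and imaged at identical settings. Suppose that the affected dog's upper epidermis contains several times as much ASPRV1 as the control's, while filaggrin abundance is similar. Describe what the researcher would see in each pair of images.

Alexa Fluor 488 gives green fluorescence wherever the rabbit primary antibody has bound, and the DNA counterstain marks nuclei so that the epidermal layers can be identified. Both proteins are normally concentrated in the granular layer and adjoining cornified layer. With sections stained together and imaged at identical, unsaturated settings, more antigen should give a brighter signal, although not in exact proportion.

Rabbit immunoglobulin or the secondary antibody could stick nonspecifically to skin, particularly to the cornified layer. To mislead here, that background would have to rival the specific signal. The thorough block with goat serum, albumin and gelatin makes this unlikely, and the routine controls would reveal it. Both targets are also detected with rabbit antibodies and the same secondary, so general stickiness in the affected skin would brighten both stains. It should not obscure a severalfold difference in just one.

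In the ASPRV1 pair, the researcher would therefore see a clearly brighter green band in the affected dog's upper epidermis, compared with a weaker band in the control. In the filaggrin pair, both dogs would show green, often granular staining of similar intensity in the upper epidermis. The basal epidermis and dermis would have little green signal, and the counterstained nuclei would be similarly bright throughout. The affected skin may have a thicker cornified layer, but the consistent staining difference across the three sections would be stronger ASPRV1 with comparable filaggrin.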